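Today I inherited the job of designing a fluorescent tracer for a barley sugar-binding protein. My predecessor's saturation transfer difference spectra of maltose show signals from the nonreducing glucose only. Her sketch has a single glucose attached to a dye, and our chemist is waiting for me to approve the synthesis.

That sketch assumes the other glucose does nothing. Yet it could supply essential hydroxyl contacts with its resolved protons silent, even at the linkage, and then my tracer would barely bind.

I will first measure methyl α-glucoside and the linkage isomer isomaltose alongside maltose, all at 2 mM under identical conditions. If all three bind, one glucose is a reasonable starting point. If maltose alone binds detectably, I will keep both residues and their α1,4 linkage, and confirm by competition before we attach any dye.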